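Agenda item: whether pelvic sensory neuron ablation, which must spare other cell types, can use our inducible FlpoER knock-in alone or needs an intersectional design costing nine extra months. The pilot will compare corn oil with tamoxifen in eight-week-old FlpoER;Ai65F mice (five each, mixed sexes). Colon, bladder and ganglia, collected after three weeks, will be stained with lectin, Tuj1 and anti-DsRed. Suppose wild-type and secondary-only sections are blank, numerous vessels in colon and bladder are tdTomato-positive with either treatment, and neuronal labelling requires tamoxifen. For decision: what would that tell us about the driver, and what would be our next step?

Anti-DsRed staining registers tdTomato protein. To read vascular staining as a fault in the driver, one must accept that the signal is really tdTomato, that its expression required removal of the stop cassette, and that FlpoER removed it. Blank wild-type and secondary-only sections support the first step by excluding autofluorescence and nonspecific antibody binding. They cannot establish the others, because wild-type mice lack the reporter, and every reporter-bearing mouse in the pilot also carries the driver.

The corn oil group shows that vascular expression does not need tamoxifen, which is different from showing that it needs Flp. FlpoER might be active without ligand in vascular cells or their developmental precursors, leaving a permanent label. Alternatively, Ai65F might express some tdTomato in those vessels despite an intact stop cassette, with antibody amplification making it conspicuous. Both would produce the stated pattern. Inherited deletion of the cassette is a poor explanation, because it should also label neurons without tamoxifen. Tamoxifen contamination of the oil group is unlikely for the same reason.

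The two remaining explanations have very different consequences. Genuine vascular recombination could activate an ablation allele in vessels of the very organs being studied. Reporter leak would be a property of Ai65F, and nine months spent restricting the driver would address the wrong component. More double-positive animals or closer lectin colocalisation would not distinguish them.

The pilot would thus show inducible neuronal labelling while leaving the driver's specificity unresolved. The next step is to stain colon and bladder from age-matched Ai65F mice lacking FlpoER, alongside the pilot tissue with identical imaging settings. If their vessels are blank, the driver is implicated and the intersectional design is justified. If they are comparably labelled, hold off on the redesign and continue with FlpoER. In that case, because the background could conceal real recombination, test sorted vascular cells from induced mice for cassette excision before ablating, and go intersectional only if excision is found.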